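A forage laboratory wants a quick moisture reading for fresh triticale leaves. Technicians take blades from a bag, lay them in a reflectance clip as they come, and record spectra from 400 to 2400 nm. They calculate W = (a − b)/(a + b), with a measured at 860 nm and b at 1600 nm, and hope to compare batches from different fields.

Each scan views one surface. Flipping the blade leaves its water unchanged but shifts W by approximately

ΔW = 2(bΔa − aΔb)/(a + b)².

Going from top to bottom in wheat flag leaves, Δa is positive and Δb negative, so both terms add apparent moisture. The deep water bands suggest the opposite, which implicates anatomy or dry matter.

Triticale needs its own check. Scan blades from each field both ways and test whether mean ΔW differs from zero. If it does, standardize the surface, or use water thickness fitted with the PROSPECT model once it passes the same check.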